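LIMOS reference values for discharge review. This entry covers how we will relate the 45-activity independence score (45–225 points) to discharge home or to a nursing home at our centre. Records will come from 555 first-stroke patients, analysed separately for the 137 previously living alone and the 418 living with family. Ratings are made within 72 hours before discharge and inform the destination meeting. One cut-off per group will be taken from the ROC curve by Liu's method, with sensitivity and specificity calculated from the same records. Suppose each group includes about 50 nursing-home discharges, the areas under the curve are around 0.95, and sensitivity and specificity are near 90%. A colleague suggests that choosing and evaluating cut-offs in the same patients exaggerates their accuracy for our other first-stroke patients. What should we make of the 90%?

Liu's method picks the point on the ROC curve that maximises sensitivity multiplied by specificity. It can exploit chance by placing the threshold just to the favourable side of a few borderline patients, so some optimism is expected. That optimism becomes large when many parameters are fitted, events are few or separation is weak. Here we choose one threshold per group on a fixed score, with about 50 nursing-home discharges each, and the area of 0.95 does not depend on the cut-off at all.

Nearby thresholds will therefore classify almost everyone identically. As a rough estimate, picking the best one gains one to three percentage points, equivalent to about one nursing-home patient. This is well within the ordinary 95% confidence interval for a sensitivity of 45 out of 50, roughly 79–96%.

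The 90% is a fair estimate of how well the cut-offs will match destinations for similar patients at our centre, where the ratings inform the decision. We will report both cut-offs with their sensitivity, specificity and confidence intervals.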